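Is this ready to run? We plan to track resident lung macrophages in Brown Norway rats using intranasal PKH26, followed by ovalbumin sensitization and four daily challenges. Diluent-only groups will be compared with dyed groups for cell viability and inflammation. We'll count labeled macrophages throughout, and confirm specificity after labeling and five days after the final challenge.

Dye toxicity is the usual concern, but your diluent groups should reveal it. What remains is that both specificity checks avoid the period of greatest change, and turnover can undo an effect before you return to look. Resting yeast living on labeled formate show this pattern: their metabolites gain label and then lose it, probably through starvation, so late harvests underestimate incorporation.

You could similarly underestimate dye in the wrong cells and exaggerate the resident contribution. In mice, dendritic cells become briefly positive during dust mite challenge, possibly by engulfment, although monocytes and granulocytes don't. In rats, that is only a suspicion.

Test it by checking three or four labeled, ovalbumin-exposed rats a day after the first challenge and again around the last, with labeled saline and undyed exposed controls. Gate dendritic cells using markers validated in rats. They should stay near background, and if they don't, exclude them more strictly and recount. Measure initial interstitial macrophage labeling too, because intranasal dye needn't be confined to the alveolar gate.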